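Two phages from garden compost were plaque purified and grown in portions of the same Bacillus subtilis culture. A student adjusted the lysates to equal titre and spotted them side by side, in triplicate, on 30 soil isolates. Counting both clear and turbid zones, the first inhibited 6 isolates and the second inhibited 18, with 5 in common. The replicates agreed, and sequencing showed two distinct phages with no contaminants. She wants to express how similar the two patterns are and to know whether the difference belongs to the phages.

Most people would count the shared isolates, calculate an overlap and credit the difference to the phages. To see whether that is sound, consider how a zone forms.

A particle arrives on the lawn with its genome and with any marks left by the cell that made it, such as DNA methylation. The outcome therefore depends on genotype G, producing strain H, dose D and test isolate T:

outcome = f(G, H, D, T).

A difference between lysates can be assigned to G only if the other terms are fixed. When H varies, spot range can move severalfold, even from about a tenth of a panel to over two thirds. Identical phage genomes, CsCl purification and matching restriction-modification annotations do not exclude this. Lysates from different producers would need regrowing on a common one.

Here both came from the same culture, so H is fixed. Equal titres fix D, and the shared panel fixes T. The ordinary comparison is valid, and nothing needs regrowing.

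1. Express each range as a fraction of the panel. With a = 6 and b = 18, these are 20% and 60%.
2. Count the shared positives. There are a + b = 24 positive results, and each of the c = 5 shared isolates supplies two of them.
3. Divide to obtain the Dice similarity: 2c/(a + b) = 10/24, or about 0.42. Zero means no overlap and one means identical sets.
4. Identify the disagreements. One isolate responds only to the first phage, and 13 respond only to the second.

She can attribute the difference to the phages and report the second as three times as broad under these conditions. As always, spots measure inhibition. To claim replication, she should plate dilutions and divide the plaque titre on each isolate by the titre on a common reference strain.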